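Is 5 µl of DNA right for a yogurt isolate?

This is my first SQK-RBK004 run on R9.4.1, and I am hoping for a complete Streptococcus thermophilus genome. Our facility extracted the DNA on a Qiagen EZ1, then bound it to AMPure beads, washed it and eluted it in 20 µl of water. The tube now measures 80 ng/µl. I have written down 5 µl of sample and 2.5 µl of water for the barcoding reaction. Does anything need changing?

Most people would divide 400 ng by the concentration, as you have, and here that is correct. The calculation can mislead when DNA is still in EZ1 elution buffer, because more than 2 µl of that liquid reportedly inhibits the rapid kit. In that case you would restrict the volume and settle for less DNA. Your facility's bead step has already replaced the buffer with water, so the restriction does not apply. Combine your 5 µl with 2.5 µl of water and follow the normal protocol.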